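How fast does calcium travel along a cell? One way to find out is to feed in a light-sensitive calcium carrier through a pipette, then release its load with a flash. But the attached pipette can slow the spread, probably by supplying fresh carrier that mops calcium up. The speed belongs partly to the method, a risk whenever measuring chemicals enter living material.

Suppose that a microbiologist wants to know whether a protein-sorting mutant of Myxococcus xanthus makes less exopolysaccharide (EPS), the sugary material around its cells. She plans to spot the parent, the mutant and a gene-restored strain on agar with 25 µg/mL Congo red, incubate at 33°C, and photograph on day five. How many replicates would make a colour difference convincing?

Before counting plates, notice that her bacteria must grow in their own stain. If a detection reagent alters its subject, every replicate repeats the alteration. As the pipette can hold back the calcium being timed, the dye can hold back the growth being stained, and a thin spot passes for a poor producer. Here, moreover, one strain may suffer more than the others.

Ordinary staining doses of Congo red can inhibit mutants with a damaged cell envelope even when their EPS is normal, although how commonly is unknown. Restoring the gene also restores dye resistance, so that control fits either explanation.

Her replicates should go first into three dilution series per strain, plated with and without dye. Dividing the count with dye by the count without gives plating efficiency. She should also stain separate plates with calcofluor white and trypan blue. If the mutant's efficiency falls while those stains look normal, she should report dye sensitivity with no detectable EPS defect.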